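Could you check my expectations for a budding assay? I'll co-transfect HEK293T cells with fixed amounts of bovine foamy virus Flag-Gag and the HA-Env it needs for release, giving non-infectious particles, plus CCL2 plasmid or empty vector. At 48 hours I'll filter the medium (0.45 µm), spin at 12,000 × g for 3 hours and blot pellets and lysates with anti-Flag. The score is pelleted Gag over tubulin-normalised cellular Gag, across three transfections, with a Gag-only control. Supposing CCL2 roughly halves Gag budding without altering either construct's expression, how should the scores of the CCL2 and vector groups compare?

I first want to know what differs between the groups besides budding. Env can bud by itself, so could Env-only particles distort the score? They carry no Flag-Gag, so the blot won't see them. They could compete for Env, but Env expression is the same in both groups. CCL2 would have to redirect a substantial share of it, and nothing here suggests that. Even then, the score would still report how much Gag left the cells, although the mechanism would differ.

Next I wonder whether losses really cancel. The filter and modest spin may miss some particles, but they should miss the same fraction unless CCL2 markedly changes particle size or density, which seems unlikely.

The denominator could also move, since unreleased Gag stays in the cell. If a tenth normally leaves, halving release changes the score from 10/90 to 5/95, a ratio of about 0.47. That shift only matters if a large share is normally exported.

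So I expect the CCL2 score to be roughly half the vector score, with similar cellular Gag in both and little or no pelleted Gag in the Gag-only control.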